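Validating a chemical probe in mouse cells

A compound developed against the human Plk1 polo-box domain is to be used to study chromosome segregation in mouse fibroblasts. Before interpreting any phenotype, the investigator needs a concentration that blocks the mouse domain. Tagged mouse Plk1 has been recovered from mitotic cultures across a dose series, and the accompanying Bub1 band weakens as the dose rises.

A weaker band can mean either an obstructed domain or an unphosphorylated docking site. Bub1 and BubR1 depend on Cdk1 for priming, and Plk1 helps activate Cdk1. Probably for this reason, their recovery can drop indirectly by a third to more than half, despite nocodazole and okadaic acid.

The better reporter is self-primed PBIP1/CENP-U. Using an antibody that recognizes the phosphorylated mouse protein, quantify the slow-migrating band, subtract background and divide by recovered bait. The treated ratio divided by the vehicle ratio is F, and apparent inhibition is 1 − F.

Next, mutate a compound-contacting residue, verify in vitro that the mutant binds phosphopeptide but resists the probe, and repeat the series with this bait. Choose a dose that lowers wild-type F while leaving mutant F near 1. Phosphorylated PBIP1 must also hold steady in the wild-type input, because constant total protein does not establish intact priming.

Support from human cells is narrow, and findings vary among laboratories. Test whether the problem occurs in mouse cells by looking for Bub1 loss from the resistant bait.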